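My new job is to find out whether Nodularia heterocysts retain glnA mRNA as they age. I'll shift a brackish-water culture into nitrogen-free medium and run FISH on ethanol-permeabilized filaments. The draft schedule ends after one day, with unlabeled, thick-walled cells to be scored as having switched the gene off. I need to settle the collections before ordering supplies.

I must keep collecting beyond any blank. Ethanol-treated Anabaena PCC 7120 heterocysts lose cox2 signal between about 20 and 24 hours, presumably through probe exclusion by the envelope, yet mature-looking ones label at 48. Nodularia needs its own timetable mapped.

I'll judge maturity by pigment and wall thickness, and include ribosomal RNA and no-probe controls. Heterocysts that miss the ribosomal probe while their neighbors label can't be scored, and switching off will require RT-qPCR confirmation. I'm ordering enough for a pilot with collections every eight hours through at least two days.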